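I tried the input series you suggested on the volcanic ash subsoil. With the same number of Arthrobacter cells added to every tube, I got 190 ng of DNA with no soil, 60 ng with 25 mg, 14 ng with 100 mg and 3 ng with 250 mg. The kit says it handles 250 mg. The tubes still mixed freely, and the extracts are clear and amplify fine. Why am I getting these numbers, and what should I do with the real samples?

The soil is almost certainly binding the DNA as the cells release it. Volcanic ash subsoils are often rich in allophane and iron oxides, which grab DNA's phosphate backbone, and your recovery falls from 32% to 7% to under 2% as you add more. Free mixing and clean amplification argue against overloading or inhibition. The kit's 250 mg rating assumes a less sorptive soil.

I'd block the binding sites or remove the soil before lysis:

1. Use 100 mg of soil and repeat the spike with untreated soil, about 200 mM sodium phosphate at pH 8 in the lysis mix, skim milk at 40 mg per gram of soil, and both together.
2. Also try separating the cells. Wash spiked soil three times in 0.12 M sodium phosphate, pH 8, spinning at 500×g for 10 minutes. Spin the pooled supernatants at 10,000×g for 30 minutes and bead beat only that pellet. Results vary between soils and labs, and attached cells get left behind, so check native 16S yields and profiles too.
3. Run a no-soil spike for each treatment, since phosphate can upset kit chemistry. Include unspiked soil and reagent blanks too, because milk can carry bacterial DNA.
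4. Take the simplest treatment that recovers about half the spike or better, and use it for every real sample.

If recovery stays poor, move to a phosphate and SDS extraction designed for Andosols, with a 60 to 65 °C incubation and a second extraction of the pellet. Clean up on a column, as phosphate precipitates in alcohol.

Without a blocker, pool several 25 mg preps. Your recoveries suggest each would yield more native DNA than a 250 mg prep.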